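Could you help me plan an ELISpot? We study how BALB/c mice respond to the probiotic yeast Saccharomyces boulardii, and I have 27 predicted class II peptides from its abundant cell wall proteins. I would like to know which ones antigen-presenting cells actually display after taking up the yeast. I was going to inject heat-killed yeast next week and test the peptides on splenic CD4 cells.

Immunize with the peptides, and save the killed yeast for the recall wells. A whole organism offers so many epitopes that cells recognizing any one may remain below detection. Peptide priming makes them numerous enough to report whether yeast yields their epitope.

Give three groups nine peptides each, subcutaneously, at 100 µg per peptide with 25 µg LPS in incomplete Freund's adjuvant. Give a fourth group adjuvant alone. Twelve days later, plate 500,000 CD4 cells from draining nodes and spleen with 300,000 irradiated naive splenocytes per well. Test three-peptide subpools, killed yeast, medium, an irrelevant peptide and ConA separately, and develop for IFN-γ at about 46 hours.

Subtract the medium counts, and pursue groups that beat the adjuvant controls with both peptide and yeast. Peptide recall alone says nothing about processing. Because yeast recall cannot tell pool members apart, immunize new mice with promising subpools and finally single peptides.

This design rests on one bacterium in C57BL/6 mice, so pilot it, titrating the yeast for the clearest separation between immunized and control animals.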